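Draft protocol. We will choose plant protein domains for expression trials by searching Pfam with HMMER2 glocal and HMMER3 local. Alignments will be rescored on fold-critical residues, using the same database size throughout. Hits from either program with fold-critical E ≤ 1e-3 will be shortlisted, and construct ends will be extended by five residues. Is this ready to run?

Comments. Mismatched database sizes often spoil E-value comparisons, but yours are the same.

The shortlist does, however, treat a number as equally convincing whichever tool supplies it. When tools screen and score candidates differently, the errors that reach their output can occupy quite different parts of the scale.

Here HMMER3's wrong-superfamily hits look more significant after rescoring, probably partly because it reports fragments already selected for scoring well. At 1e-3, expect about half of them to survive, and a considerably smaller share of HMMER2's. You could order constructs for misassigned domains, believing that all had been vetted equally.

Before running, give each program an empirical cutoff. HMMER3's is likely to be 100 to 1,000 times stricter, although that estimate has a narrow basis.

1. Search sequences of known superfamily with both programs, counting hits outside all of that superfamily's models as negatives.
2. Find where 1% of each program's reported negatives pass. Expect fold-critical E-values near 1e-6 for HMMER2 and 1e-9 for HMMER3.
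3. Confirm error rates and sensitivity on held-out superfamilies, then replace 1e-3 with the two measured values.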